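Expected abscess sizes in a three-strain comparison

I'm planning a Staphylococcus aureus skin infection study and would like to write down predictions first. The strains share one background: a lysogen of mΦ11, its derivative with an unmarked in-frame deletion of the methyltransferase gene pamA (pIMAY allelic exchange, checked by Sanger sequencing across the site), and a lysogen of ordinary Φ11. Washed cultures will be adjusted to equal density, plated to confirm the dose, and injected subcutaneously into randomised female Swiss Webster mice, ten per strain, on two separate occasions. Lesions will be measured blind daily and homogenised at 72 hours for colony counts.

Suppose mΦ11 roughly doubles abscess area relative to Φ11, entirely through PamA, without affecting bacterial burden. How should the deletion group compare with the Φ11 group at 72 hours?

If PamA accounts for the whole effect, removing it should leave a lysogen that behaves like the Φ11 strain, so I first ask whether anything else could have changed during construction.

Sanger sequencing confirms the deletion but says nothing about the rest of the genome. Passaging and picking a single colony could fix a mutation in agr or sae, which would shrink lesions regardless of PamA, possibly to well below the Φ11 size. That would take a hit in one of relatively few genes, however. I would expect roughly zero to a few incidental mutations across 2.8 megabases, most of them irrelevant to skin infection. Although agr mutants can be favoured in culture, pIMAY avoids the high-temperature growth that encourages such variants, so an affected clone is possible but unlikely. Comparing haemolysis with the parent would be a cheap check.

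I also wonder about disrupting neighbouring phage genes, but an unmarked in-frame deletion should preserve their transcription and translation.

I therefore predict that at 72 hours the deletion group's abscesses will be about the same size as the Φ11 group's, and roughly half the area of those caused by intact mΦ11, with similar colony counts in all three groups.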